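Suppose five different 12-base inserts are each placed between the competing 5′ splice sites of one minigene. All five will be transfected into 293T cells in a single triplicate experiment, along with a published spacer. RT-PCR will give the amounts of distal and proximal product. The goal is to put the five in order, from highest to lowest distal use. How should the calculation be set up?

Define D = distal / (distal + proximal). Write the spacer's value as N + b, where N is the neutral level and b is its own effect. Insert i then scores Sᵢ = Dᵢ − N − b.

Calling an insert active depends on b. Supposedly neutral inserts disagree in 293T cells, so such calls normally need a control panel.

Here the goal is an ordering, and Sᵢ − Sⱼ = Dᵢ − Dⱼ. The offset cancels, whatever produces it. Keep the single spacer, and rank the five by mean score with replicate errors shown.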